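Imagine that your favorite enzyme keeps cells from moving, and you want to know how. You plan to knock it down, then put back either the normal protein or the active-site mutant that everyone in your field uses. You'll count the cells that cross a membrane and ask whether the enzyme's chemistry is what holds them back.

If that mutant fails, you aren't finished. With RNase L, nuclease-dead R667A fails to restrain migration, yet Y312A, an activator-binding mutant that also looks inactive, works. That's one mutant of one enzyme, so you'll have to find out about yours. Break it in different ways. Measure each version's expression and activity in the very cells you're studying. Then remove the catalytic domain and test what remains in a knockout. If everything inactive fails, catalysis stays your best guess. If the deletion rescues, and so does a mutant with no detectable activity, conclude that catalysis isn't needed.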